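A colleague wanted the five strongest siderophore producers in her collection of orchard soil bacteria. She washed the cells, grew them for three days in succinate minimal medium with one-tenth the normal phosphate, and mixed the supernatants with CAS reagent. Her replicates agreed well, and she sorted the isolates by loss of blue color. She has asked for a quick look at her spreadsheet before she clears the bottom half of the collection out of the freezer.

Each reading arises from what an isolate secreted on one particular diet, so this spreadsheet ranks performance on succinate. Some excellent producers are nearly silent on that substrate. Switching wholly to glucose would hide others, including certain pseudomonads. Nobody can reliably predict which of her isolates are affected, so she should keep them all for now.

She should regrow washed cells without added iron on succinate and on 20 mM glucose side by side, adding a 5 mM benzoate series if possible, and sample on days 3, 5 and 9.

Reduced phosphate can also lower titers, sometimes to roughly a third. She should try about 70 mM on several isolates and keep it if yields improve. Those supernatants and their blanks need fivefold dilution in water, with desferrioxamine B standards in equally diluted medium.

From stable readings at 630 nm, she can calculate (blank − sample)/blank, convert against the standards and multiply by the dilution. Each isolate's highest titer then sets its rank, with close values tied.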